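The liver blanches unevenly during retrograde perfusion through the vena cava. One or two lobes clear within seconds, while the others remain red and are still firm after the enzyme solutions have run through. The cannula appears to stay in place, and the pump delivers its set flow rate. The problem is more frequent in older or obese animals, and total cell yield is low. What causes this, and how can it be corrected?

The likeliest cause is obstruction of some lobes by clots or trapped air, so that the pump's flow passes through the remaining ones. Older, fatty livers are more vulnerable because their sinusoids are narrowed.

1. Clots form when cannulation is slow. Give about 100 units of heparin intraperitoneally ten minutes beforehand, if your protocol permits, and flush promptly with warm, calcium-free EGTA buffer until all lobes clear. Prime the line and cannula hub, and use a bubble trap.
2. The cannula may be secure but too deep, bypassing some hepatic veins. Keep the tip below the liver and withdraw it 1 to 2 mm if clearing is uneven.
3. Perfusate may be escaping towards the heart. Clamp the vena cava above the diaphragm and cut the portal vein fully as soon as flow starts.
4. Heavy lobes and fat can kink vessels. Move the gut aside and lift the lobes with a wet swab.

To distinguish these, occlude the portal vein for five seconds at about 5 ml per minute in a mouse. No swelling anywhere suggests a leak, recovery after repositioning indicates a mechanical cause, and persistently red lobes suggest blockage.

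Start the enzymes only once blanching is even, and repeat the brief occlusions during digestion. If lobes stay red, mince and digest them separately, and try portal cannulation next time.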